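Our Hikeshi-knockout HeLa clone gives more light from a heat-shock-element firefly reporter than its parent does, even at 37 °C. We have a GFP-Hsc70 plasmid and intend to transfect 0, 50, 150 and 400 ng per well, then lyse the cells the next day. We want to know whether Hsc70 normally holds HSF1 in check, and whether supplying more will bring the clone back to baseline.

Let active luciferase E be made at rate s and survive for a mean time τ. Then dE/dt = s − E/τ, so steady-state light L is proportional to sτ. Relative to empty vector,

L/L₀ = (s/s₀) × (τ/τ₀).

Lowering s requires Hsc70 to reach HSF1 in the nucleus. Without its carrier, Hikeshi, the added protein stays mostly cytoplasmic, leaving s/s₀ near one. There it meets firefly luciferase, an unstable client, and may lengthen τ. Expect your plasmid to raise the light, even if Hsc70 is a true repressor.

To act on s, add a classical nuclear localization signal, which enters through importin-α/β. Titrate this construct beside untargeted and export-tagged versions, image all three, and restore Hikeshi separately. To cancel τ, divide by the signal from the same luciferase expressed constitutively in parallel wells at each dose. Conclude repression when both light and HSPA1A transcripts fall.

Evidence for the rise is narrow, and stabilization is unproven. Check whether Hsc70 increases the fraction of constitutive luciferase activity surviving two hours in 25 μg/ml cycloheximide.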